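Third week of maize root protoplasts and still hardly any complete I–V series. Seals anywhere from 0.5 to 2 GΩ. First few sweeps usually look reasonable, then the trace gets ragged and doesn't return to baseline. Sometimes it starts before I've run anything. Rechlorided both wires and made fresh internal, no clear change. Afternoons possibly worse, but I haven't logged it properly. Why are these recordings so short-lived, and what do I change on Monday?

My best bet is that marginal seals on fragile protoplasts are breaking down. Trouble before any sweeps argues against your protocol as the main cause, and you've largely excluded the wires and internal. I'd suspect these, in order:

- The cells are overdigested or aging, which would fit worse afternoons. Cut digestion by a third, wash well, store on ice, and use a fresh aliquot every 30 minutes. Seal in 10 mM Ca²⁺ and aim for at least 2 GΩ before break-in.
- An osmotic mismatch is straining the membrane. If cells swell or shrink after break-in, measure both solutions and adjust with sorbitol, starting within about 20 mOsm of each other.
- Movement is pulling at the seal. If the tip creeps against the cell, secure the holder and tubing and stop perfusion.

On Monday, check the osmolalities, make the shorter digest, and hold three or four patches cell-attached for five minutes with the flow off. Failure there points to the prep or drift, while failure only after break-in points to osmotic balance or the internal's composition. If an open pipette is ragged too, check the holder and ground connection.

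Log prep age and survival time, and use 40 mV increments to finish a series sooner. If nothing improves, make a second prep at noon to separate cell age from afternoon room warming.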